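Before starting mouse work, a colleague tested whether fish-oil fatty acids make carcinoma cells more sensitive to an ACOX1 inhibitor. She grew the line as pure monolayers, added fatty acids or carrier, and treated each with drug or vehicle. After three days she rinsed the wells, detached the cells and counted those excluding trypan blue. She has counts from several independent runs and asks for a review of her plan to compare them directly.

Her plan is sound. The concern with this combination arises in xenografts, where fluid, necrotic material and possibly host stroma can keep a tumor large after its cancer cells have died. She counted dye-excluding cells from pure monolayers. There is no host tissue in those wells, and neither liquid nor dead material adds to her total, so the measurement already reflects surviving cancer cells.

She should multiply each live-cell concentration, corrected for dilution, by the suspension volume to obtain cells per well. Next she should average technical replicates within each run and divide the drug count by its matching vehicle count, separately for fatty acids and carrier.

To test for sensitization, she can fit log counts with supplement, drug and their interaction, treating run as a block. The report should show the individual runs and the ratios with confidence intervals. Any decrease should be described as fewer viable cells, since an endpoint count alone does not separate killing from slower division.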